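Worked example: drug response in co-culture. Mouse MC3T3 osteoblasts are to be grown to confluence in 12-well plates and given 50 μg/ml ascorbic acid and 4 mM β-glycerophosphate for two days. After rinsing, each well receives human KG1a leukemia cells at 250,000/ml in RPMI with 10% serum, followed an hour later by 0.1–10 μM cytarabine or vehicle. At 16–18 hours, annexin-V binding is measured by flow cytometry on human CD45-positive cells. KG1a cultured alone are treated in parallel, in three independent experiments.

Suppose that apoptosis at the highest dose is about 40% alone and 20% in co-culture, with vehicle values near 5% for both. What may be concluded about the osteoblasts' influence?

The osteoblasts partly protect KG1a cells from cytarabine-induced apoptosis under these conditions. Subtracting the vehicle values leaves about 35 percentage points of drug-induced apoptosis alone and 15 in co-culture, a reduction of a little over half.

Live osteoblasts entering the sample could in principle dilute the apoptotic fraction, but they are mouse cells and fall outside the human CD45 gate. The matching vehicle values show that the difference is not one of baseline survival, and rinsing removes the differentiation supplements before the leukemia cells arrive. Provided that the three experiments agree, the protection is well supported, and whether it depends on contact or soluble factors is the next question.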